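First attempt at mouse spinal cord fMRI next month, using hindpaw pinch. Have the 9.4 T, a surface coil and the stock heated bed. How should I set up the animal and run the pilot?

I'd scan the mouse supine with its lumbar enlargement directly over the coil, so its weight steadies the spine and limits breathing motion. Hindpaw input arrives mainly at segments L3 to L5, beneath roughly the T12 to L1 vertebrae, so center on the last rib. Pad the flanks, tape the pelvis and secure the stimulated leg, leaving the chest free.

Induce with 3% isoflurane, apply eye ointment, and give medetomidine at about 0.1 mg/kg subcutaneously, then 0.2 mg/kg/h with 0.5% isoflurane in oxygen-enriched air. Allow 30 minutes to settle, and reverse with atipamezole afterward. If pinching causes movement, try 1.2 to 1.5% isoflurane alone, accepting weaker responses. Ventilation with paralysis is the fallback, but needs specific approval and independent monitoring of anesthetic depth.

Monitor breathing, oxygen saturation and rectal temperature, aiming for 36.5 to 37.5 °C. Test the bed beforehand, because the coil may lift the mouse off the heat. Holding the core through a small contact patch can make that skin painfully hot, which may dampen pinch responses. Once rectal temperature is stable, measure between skin and bed over the water pipes, with a thin fiber-optic probe calibrated in the magnet. Add a cover or air warmed to about 36 °C so that contact stays below about 39 °C. Keep the paw from falling below 30 to 32 °C, since cold skin can also alter responses despite a normal core.

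Shim locally on the cord. Start with fat-suppressed axial gradient-echo EPI at 150 to 200 µm in plane, with 0.7 to 1 mm slices, TE around 10 ms, TR 1 to 1.5 s and a saturation band over the abdomen. Record respiration for regression. If distortion is severe, use spin-echo EPI or RARE, at some cost in sensitivity.

Use a nonmagnetic pneumatic pincher with its force calibrated on the bench. Try six 10 to 15 s pinches separated by 60 s, for three or four runs, checking the skin between them.

Spend the first mouse on positioning and stable resting images, then stimulate two or three more. Look for an ipsilateral dorsal horn response that switches sides with the paw. Include a run with the pincher closing beside the paw, because stimulus-locked artifacts can look convincingly like activation.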